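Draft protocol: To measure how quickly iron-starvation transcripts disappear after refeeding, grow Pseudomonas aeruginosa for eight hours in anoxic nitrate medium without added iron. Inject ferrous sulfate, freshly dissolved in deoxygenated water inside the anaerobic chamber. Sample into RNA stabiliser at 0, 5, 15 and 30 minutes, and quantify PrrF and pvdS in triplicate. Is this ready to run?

Comments: Oxidation of the iron stock is the familiar hazard, and fresh anoxic preparation handles it. However, the design assumes that cells denied a metabolic essential will still build up a response. Where the missing substance keeps their energy supply running, they may simply idle.

That is probably what happens when iron is withheld during nitrate respiration. Your starting RNA levels could be near baseline, leaving little to decline and falsely suggesting that refeeding fails to repress these genes.

Omission can suppress growth and deplete cellular iron with scarcely any PrrF or pvdS induction, so neither sign validates time zero. The Fe(II)-binding protein calprotectin can induce both in replete medium while cells multiply. As this varies from lab to lab, check before running the time course:

1. Inoculate replete precultures at OD600 0.05, with 1 mM calcium in all media.
2. Compare omission with 5 µM Fe(II) plus 0, 10 or 20 µM calprotectin.
3. At eight hours, select the mildest treatment giving clear PrrF induction and rising viable counts.
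4. If that treatment uses calprotectin, refeed with iron in excess of its binding capacity, alongside a mock injection.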